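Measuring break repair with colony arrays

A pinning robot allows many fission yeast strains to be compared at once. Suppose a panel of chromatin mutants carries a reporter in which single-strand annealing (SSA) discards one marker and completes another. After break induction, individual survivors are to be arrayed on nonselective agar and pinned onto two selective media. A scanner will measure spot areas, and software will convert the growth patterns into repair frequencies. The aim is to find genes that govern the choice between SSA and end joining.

A spot appears on selection only when cells both possess the marker and grow enough to be detected. A blank position can therefore conceal a completed repair. On conventional replicas of Schizosaccharomyces pombe fft3Δ carrying the HO-cut his3+/LEU2 reporter, most or all double negatives contain the SSA product, for unknown reasons. Software that labeled them end joining would report a false switch. Other mutants and pinned arrays need checking for the same error.

First, have the software mark positions blank on both selections as unassigned. Return to the nonselective array and streak 10–20 of them per strain to single colonies.

Next comes the decisive step, which is to amplify and sequence the completed marker and the break site. Include parental and marker-positive controls. A complete marker without the intervening segment establishes SSA, whereas end joining must be shown by its own junction. A reaction that gives no product establishes neither.

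Then recalculate each strain's SSA count as positions scored as SSA + (f × double-negative positions), where f is the fraction of tested clones bearing the SSA product. This requires representative picks. Adjust for uninduced background and attach a binomial interval to f.

Where the growth failure itself matters, it is worth restreaking confirmed clones on selective and nonselective agar for a longer incubation. Some or all may stay negative, and these call for full marker sequencing and an expression measurement.

Obtain kinetics from DNA. Measure cleavage during hours 0–5 by qPCR spanning the break, referenced to an uncut locus. Track the new junction by qPCR as a fraction of each strain's 24-hour signal. That scaling removes differences in the extent of cleavage but leaves differences in its timing, so inspect both curves together.

Finally, list survival, kinetics and junction type as separate results, since poor survival and slow repair do not imply end joining. Accept a mutant as a pathway-choice hit only when its junctions support the call.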